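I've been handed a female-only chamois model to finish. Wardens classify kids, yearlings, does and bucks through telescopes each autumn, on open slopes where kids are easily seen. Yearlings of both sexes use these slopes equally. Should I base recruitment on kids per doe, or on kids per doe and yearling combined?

Hidden kids would be most people's first thought, but the open ground takes care of that.

The real difference is that one option relies on a boundary between classes that look alike. When individuals leak across such a boundary, each subtotal goes wrong while their sum stays right.

At long range, I suspect that some yearlings of either sex get written down as does, more in some years than others, despite having a category of their own. Kids per doe would then run low, and so would projected growth. Finding repeatedly fewer yearlings than the previous kid crop and its survival imply would point that way.

I'll use the sum, so R is kids over does plus all yearlings. That dilutes the ratio deliberately, and I must undo it by multiplying by an equally broad group. With A adult and Y yearling females at the kids' census, female kids will be 0.5 × R × (A + 2Y). Using Y once would still leave out the young bucks, so these nonbreeding females have to go in twice.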